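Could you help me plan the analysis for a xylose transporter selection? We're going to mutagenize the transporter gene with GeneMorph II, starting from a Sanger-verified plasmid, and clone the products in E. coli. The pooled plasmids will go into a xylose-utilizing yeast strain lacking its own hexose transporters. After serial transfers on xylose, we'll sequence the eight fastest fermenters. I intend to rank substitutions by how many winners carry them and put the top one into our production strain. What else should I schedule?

The most useful addition is a look at the library before selection. In libraries made this way, one mutation can be common from the outset. It then tops your ranking, even among winners that look independent, although it may do far less than a change seen only once. A neutral mutation at starting frequency f appears in all k independent winners with probability f^k. At 90%, it would be in all eight of yours about four times in ten.

1. Freeze some of the yeast pool you actually use, before its first transfer on xylose. The Sanger read of your plasmid does not establish what is common in that pool.

2. Plate a sample under conditions that maintain the plasmid without requiring the transporter. Pick about four colonies at random and sequence them along with the winners.

3. Look for any mutation the winners share. If the unselected clones carry it, treat it as probable background and start with the changes that differ between winners. Some of those may be passengers, so a workable shortlist is different substitutions that cluster in one region and make a similar chemical change.

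4. If no unselected clone has it, keep it as a candidate, and sequence more before claiming enrichment. The chance of detecting it in n clones is 1 − (1 − f)^n, so four give you 94% for a variant in half the pool but only 59% for one in a fifth.

5. Build each candidate, including the shared change, alone in a sequence-verified parent transporter. Compare xylose fermentation with that of the parent.

6. If an unshared candidate does nothing alone, rebuild it in a parent carrying the shared change, since background is not necessarily neutral. Compare that double mutant with the shared change alone.

Take forward to your production strain the substitutions that beat their matching parent, together with the shared change wherever they need it.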